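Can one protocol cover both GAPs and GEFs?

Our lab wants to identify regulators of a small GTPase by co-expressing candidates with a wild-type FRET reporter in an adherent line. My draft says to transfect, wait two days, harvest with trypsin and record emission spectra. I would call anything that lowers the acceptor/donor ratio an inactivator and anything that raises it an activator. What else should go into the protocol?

You may need two preparations, because harvesting can set the starting signal. Overexpressed TC10 reporter in HEK293T cells goes from nearly fully on to baseline simply through trypsinization. That hides GAPs, however consistently you handle the samples, but makes GEFs easier to see.

The evidence covers one reporter in one line, and does not separate lost adhesion from other effects of trypsin, so check yours first. Measure wild-type, constitutively active and inactive reporters both attached and trypsinized. For each preparation, use blank-corrected acceptor/donor ratios to calculate (R_wild-type − R_inactive)/(R_active − R_inactive). A value near one suits GAPs, and a value near zero suits GEFs.

If yours behaves like TC10, test GAPs on intact monolayers with a bottom-reading plate reader or ratio imaging, and test GEFs in trypsinized suspensions. If it stays high after harvest, the cuvette is fine for GAPs.

Compare candidates with reporter alone in three or more independent transfections, and trust negatives only when a known regulator works. Even a reproducible hit may act indirectly.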